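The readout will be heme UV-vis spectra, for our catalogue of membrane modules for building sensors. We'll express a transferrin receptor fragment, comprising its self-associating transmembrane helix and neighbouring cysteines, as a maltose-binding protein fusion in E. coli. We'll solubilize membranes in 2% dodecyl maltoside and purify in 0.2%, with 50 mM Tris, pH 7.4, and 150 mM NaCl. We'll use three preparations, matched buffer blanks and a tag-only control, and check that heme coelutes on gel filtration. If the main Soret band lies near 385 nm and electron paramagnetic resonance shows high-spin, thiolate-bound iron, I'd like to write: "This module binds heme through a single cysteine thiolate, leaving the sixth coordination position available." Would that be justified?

If the module holds heme by one cysteine with nothing opposite, you would expect a Soret band near 385 nm and a high-spin thiolate signal, so the observations would fit. What else could produce them? Free heme can sit in detergent micelles, absorb in that region and even coelute with protein, but it would not give thiolate-bound iron, and your stated buffer contains no thiol. The tag-only control covers binding by maltose-binding protein. Two thiolates on one iron would normally give a low-spin, split-Soret spectrum, so I would accept single-thiolate ligation for the main species in your tube.

But your sentence describes a membrane module, and this helix self-associates. In a bilayer, two helices might each supply a cysteine to the same iron. If detergent separated them, each could still bind heme through one cysteine, giving exactly your spectra, with a vacancy created by purification.

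Is there enough detergent for that? Your 0.2% dodecyl maltoside is about 4 mM, over twenty times its critical micelle concentration, which means roughly 30 µM micelles. At the few micromolar protein typical for UV-vis, micelles would outnumber helices, and extraction uses ten times more detergent. A tight dimer might survive, but nothing here establishes that. Three preparations would reproduce the same disruption, and coelution shows binding without counting subunits, especially with a large tag and a micelle contributing to the size.

That matters for a sensor builder, who could choose this module for an open site that closes once it is back in a membrane. I don't know that it would close, but these measurements cannot exclude it.

So I would write, "In 0.2% dodecyl maltoside, the fusion binds predominantly high-spin ferric heme, consistent with a single axial cysteine thiolate." Before listing the sixth position as available, repeat the spectra after reconstitution into liposomes, with enough copies per vesicle for the helices to pair. Persistence of the 385 nm, high-spin species there would support your broader sentence.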